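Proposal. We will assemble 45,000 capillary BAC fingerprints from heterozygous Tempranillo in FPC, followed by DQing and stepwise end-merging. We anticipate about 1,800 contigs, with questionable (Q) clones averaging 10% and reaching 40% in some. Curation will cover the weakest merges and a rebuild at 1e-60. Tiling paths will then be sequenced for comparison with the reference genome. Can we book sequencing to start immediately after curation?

Review. The date depends on curation, and all your safeguards draw on a single kind of evidence. Checks related in this way tend to endorse each other's errors. Antibodies from separate suppliers can agree on the wrong blot band, probably because they bind overlapping regions and share a cross-reaction.

Your common ingredient is band sharing. A false join with many matching bands can enter the first build, outlast the DQer and survive 1e-60, without appearing in any merge log. You would overestimate the map's accuracy and pay for tiling paths that jump between chromosomes.

Please schedule an anchoring stage first. Remaining Q clones can warn of chimerism, so rank contigs by Q fraction and start above roughly 20%. Align repeat-masked BAC end sequences to the reference, splitting contigs with at least two clones on each of two chromosomes. Other groups' findings are mixed, so pilot this on both Q-rich and random low-Q contigs. If their chimera rates are similar, allow time for a wider search. Set the sequencing date after that pilot.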